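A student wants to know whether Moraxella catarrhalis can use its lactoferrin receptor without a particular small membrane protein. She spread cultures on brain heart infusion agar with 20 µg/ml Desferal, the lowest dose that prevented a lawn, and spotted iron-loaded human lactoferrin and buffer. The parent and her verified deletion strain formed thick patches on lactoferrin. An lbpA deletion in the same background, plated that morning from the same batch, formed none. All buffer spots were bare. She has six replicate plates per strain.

The analysis follows from where a patch gets its iron. There are three possible supplies: the medium, protein-derived iron that enters without the receptor, and iron extracted by the receptor. As rough bookkeeping:

Iron acquired = medium supply + bypass supply + receptor supply.

A bare buffer spot shows that the first term cannot support growth. It says nothing about the second, which exists only where protein is added. That term causes trouble when chelation is mild and a receptor-null strain still grows at the spot, as can happen with transferrin, probably through iron release. A knockout could then look healthy despite a broken receptor pathway, and more chelator would be needed.

Here the lbpA strain lacks the lactoferrin receptor, so it has only the first two supplies. It failed on the same agar and the same protein. Those supplies together are therefore too small to make a patch, and the thick patches depend on the third. The student can keep her concentration and analyze the plates as usual.

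1. Resuspend each lactoferrin patch in 1 ml of buffered saline, and collect the corresponding area from each buffer spot and from the lbpA plates in the same way.
2. Read OD600 against saline, diluting any sample beyond the instrument's linear range.
3. For each plate, calculate net growth as the lactoferrin reading minus the buffer reading.
4. Calculate the mean and standard deviation of the six net values for each strain.
5. Divide the deletion strain's mean by the parent's mean, and report this ratio with its uncertainty beside the lbpA result.

A ratio near one means that the deletion has little effect under these conditions. Her ordinary reading is correct: receptor-mediated use of lactoferrin can proceed without this membrane protein. That conclusion applies to this strain, medium and protein dose, and it makes no claim about transferrin.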